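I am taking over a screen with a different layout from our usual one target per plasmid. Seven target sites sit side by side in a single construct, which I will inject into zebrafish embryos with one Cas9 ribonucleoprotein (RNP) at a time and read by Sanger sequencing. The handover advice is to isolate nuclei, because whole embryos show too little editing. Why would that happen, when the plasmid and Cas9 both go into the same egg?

The likeliest reason is dilution. Indels are made mainly by repair in the nucleus, so plasmid left in the cytoplasm would stay unedited, and my PCR would copy it along with the edited molecules. That cause is not established. The background could instead be plasmid in the yolk or outside the cells, but collecting nuclei should help in those cases too.

The effect itself is that whole zebrafish lysate gives too low a reading of plasmid editing. People know this from running the assay rather than from a documented comparison. Lining up seven sites does not change the fact that my target is an injected plasmid, so I will isolate nuclei. I will also keep to pUC19 and dual-guide RNP, where the procedure works.

1. I will inject 10 pg of construct into the cytoplasm of one-cell embryos and follow it with 3 fmol of RNP in the yolk.
2. Once they have had 24 hours at 28°C, I will dechorionate 20 and give them three 1 ml washes in ice-cold buffer (125 mM NaCl, 5 mM MgCl2, 100 mM glycine, 20 mM HEPES pH 7.6).
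3. I will homogenize them on ice in 20 μl of buffer, then pellet for 8 minutes at 10,000×g and 4°C.
4. The pellet goes into 200 μl of ice-cold buffer, with 200 μl of ice-cold 1 M sucrose in PBS layered beneath, for 8 minutes at 5,000×g and 4°C. This is the step that matters most, and I will do it twice.
5. I will lyse the nuclei at 0.05 embryo/μl in 10 mM Tris-HCl pH 8, 0.1 mM EDTA, 0.2% Triton X-100 and 200 μg/ml proteinase K, allowing 2–3 hours at 55°C and 10 minutes at 95°C.
6. Backbone primers will give me about 600 bp spanning the sites for sequencing and TIDE.

I will book the refrigerated centrifuge for harvest day and rank all seven guides roughly from their nuclear samples.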